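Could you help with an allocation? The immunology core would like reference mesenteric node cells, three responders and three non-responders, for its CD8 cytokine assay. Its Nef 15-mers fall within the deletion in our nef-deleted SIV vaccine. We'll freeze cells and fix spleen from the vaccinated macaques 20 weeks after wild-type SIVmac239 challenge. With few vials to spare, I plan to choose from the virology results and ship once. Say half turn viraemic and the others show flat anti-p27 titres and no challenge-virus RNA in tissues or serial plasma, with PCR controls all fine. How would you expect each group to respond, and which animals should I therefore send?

Because the peptides lie inside the vaccine's deletion, vaccination should not have primed cells against them, and a response would point to Nef made by the challenge virus. That makes it tempting to label viraemic animals as responders and the rest as non-responders.

But are the aviraemic animals one kind of animal? Some may have blocked infection outright. Others may have had a brief or local infection that was contained, yet supplied enough antigen to prime CD8 cells. Serial plasma can miss replication confined to tissue, and tissue RNA at week 20 says little about what happened in week one. Memory cells can outlast that antigen, including in mesenteric nodes. Good PCR controls dispose of technical failure, but cannot recover that history. Flat anti-p27 titres argue against substantial replication, although a small infection could prime T cells without measurably boosting existing antibody. So I would expect some of these animals could respond, and I cannot tell which.

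The viraemic group has certainly met Nef and is likelier to respond, but it also varies. The peptides cover a limited stretch that some animals' MHC molecules may not present, and escape or progressive disease may have weakened responses by week 20. Virology therefore risks mislabelling vials in both directions, and the core could mistake a correct result for a fault in its assay.

With one shipment, that error would be hard to repair. Fixed spleen cannot provide a functional test, and blood need not match the node. Testing node cells fresh would save a vial, but the core will use thawed cells, in which weak responses may disappear. A small extra aliquot frozen at necropsy would answer the right question at little cost.

I would thaw that aliquot from each candidate and measure CD8 cytokines against the core's Nef pool, with unstimulated and positive-control wells, before allocating anything. Send the three clearest responders and three negatives with healthy positive-control responses, whatever their virology. If either category has fewer than three, send fewer and tell the core why.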